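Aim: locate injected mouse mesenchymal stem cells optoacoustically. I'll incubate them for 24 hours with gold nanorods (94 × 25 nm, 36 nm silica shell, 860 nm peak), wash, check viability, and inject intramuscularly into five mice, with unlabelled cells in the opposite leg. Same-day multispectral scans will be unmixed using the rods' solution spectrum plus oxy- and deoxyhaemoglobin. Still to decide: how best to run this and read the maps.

The rods turn absorbed light into heat and then ultrasound, and unmixing assigns each pixel's signal according to its spectral shape. The solution spectrum therefore has to remain valid after uptake.

Cells will pack the rods into vesicles, so could plasmon coupling shift or flatten the peak? Strong coupling needs gaps smaller than roughly a rod's diameter. Even with shells touching, these gold cores stay 72 nm apart, nearly three diameters, and shells this thick should keep them separated through a day's labelling and same-day imaging. Coupling will be negligible, so the solution spectrum is a suitable reference.

After washing and confirming viability, inject equal cell numbers and volumes at matched depths, alternating the labelled side between mice. Scan from about 700 to 950 nm, with several wavelengths around 860 nm and others near 760 and 800 nm to help separate the haemoglobins. Keep pulse energy within skin exposure limits, correct for its variation with wavelength, and use identical reconstruction settings and colour scales for both legs.

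Expect a compact nanorod signal at the labelled injection site and little in the opposite leg, with vessels and any needle bleeding appearing mainly in the haemoglobin maps. Set the threshold from the control legs and report position, extent and paired signal for each mouse. Amplitude is semiquantitative because light fades with depth. A focus above that threshold marks where the labelled cells were deposited.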